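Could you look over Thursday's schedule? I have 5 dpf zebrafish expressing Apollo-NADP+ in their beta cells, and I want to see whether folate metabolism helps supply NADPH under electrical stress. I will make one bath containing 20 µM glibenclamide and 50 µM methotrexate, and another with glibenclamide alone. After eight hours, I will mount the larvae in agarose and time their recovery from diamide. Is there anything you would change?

Your shared bath exposes the fish to methotrexate for the whole time they are adapting. That can hide the folate contribution, possibly because prolonged exposure inhibits NAD kinase and the NADP+ pool never expands.

Keep eight hours of glibenclamide, but add methotrexate or vehicle seven hours in, staggering start times so every larva gets both intervals. Retain your combined bath as a comparison. Add unstressed controls and a final-hour 200 µM UK5099 group to show that you can detect slowing. Allow 10 to 15 fish per group.

Record five minutes of baseline, five in 10 mM diamide and ten of washout. Agarose may delay exchange, so first confirm that oxidation levels off and unstressed fish recover in about five minutes.

Calculate r(20 min) − r(5 min), where r is anisotropy, and separately time half of each fish's own recovery. Expect late methotrexate to lower the plateau with little change in half-time, and the combined bath to lack that deficit. Pilot the effect size, and measure NADP pools before claiming the kinase mechanism.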